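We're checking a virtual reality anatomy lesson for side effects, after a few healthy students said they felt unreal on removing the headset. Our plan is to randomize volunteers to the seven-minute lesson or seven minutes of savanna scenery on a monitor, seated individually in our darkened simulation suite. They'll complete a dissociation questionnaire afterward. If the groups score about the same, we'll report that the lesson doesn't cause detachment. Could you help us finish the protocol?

Change the comparison group before you recruit. Scenery watched passively by someone alone in a dark room is a mild way of inducing dissociation. It tends to deepen absorption and, in people with average or high trait dissociation, to raise depersonalization/derealization (DPDR). Your groups could match because both became detached, and a single questionnaire at the end would never reveal that.

1. Have controls read a neutral factual article on the monitor, perhaps about the history of sculpture. Match the suite, lighting, and seven minutes, and tell them, "Please read this article until I ask you to stop." This does the most to protect your conclusion. Retain the savanna only as an additional group.

2. Obtain trait dissociation scores on another day, so that the lesson cannot sway them.

3. Take separate DPDR and absorption ratings beforehand, immediately afterward, and again after any quiz. Keep the quiz brief and prompt, because symptoms may subside within roughly ten minutes.

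4. State your expectations in advance. Average and high scorers should show more DPDR after the savanna and little change after the article, although either can raise absorption. Low scorers may report no DPDR change. The lesson's effect is your unknown.

5. Analyze condition × time × trait in a mixed model that accounts for repeated ratings. With three groups, compare reading against the other two together, then savanna against headset. For your side-effect question, also plan headset against reading and report its confidence interval.

6. Examine the change within the reading group at low, average, and high trait levels. Reading has only preliminary support as a control, and that comes from outside virtual reality, so this check is necessary.

If readers' DPDR goes up, matching scores cannot clear the lesson. If it stays level and your interval excludes a meaningful headset increase, you have reasonable reassurance for healthy students, though not for clinical groups.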